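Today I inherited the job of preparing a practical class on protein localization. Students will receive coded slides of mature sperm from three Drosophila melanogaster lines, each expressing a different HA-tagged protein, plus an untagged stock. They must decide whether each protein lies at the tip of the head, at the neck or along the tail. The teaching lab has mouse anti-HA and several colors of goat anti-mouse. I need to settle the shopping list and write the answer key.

The answer I worry about is "neck." Goat and donkey IgG conjugates usually light up the centriolar end of the mature sperm nucleus even when no primary has been added. Every student could find a convincing dot, including those holding the untagged stock. Picking another color will not rescue the class, because the binding occurs across dyes.

So the purchase is a fluorescent anti-mouse reagent that contains no whole mammalian IgG, either an alpaca VHH or a chicken IgY. Their good record rests on very few conjugates, which calls for a rehearsal. I will incubate seminal vesicle squashes with the new reagent alone, exactly as the class will, and view them at the class microscope settings. I want a dilution that leaves the neck empty. Rehearsing on early spermatids would tell me little, as even an offending secondary can leave them unmarked.

That leaves the mouse anti-HA, which might stick too. Before "neck" goes in the key, both matched nonimmune mouse IgG and fully stained untagged sperm must be negative there.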